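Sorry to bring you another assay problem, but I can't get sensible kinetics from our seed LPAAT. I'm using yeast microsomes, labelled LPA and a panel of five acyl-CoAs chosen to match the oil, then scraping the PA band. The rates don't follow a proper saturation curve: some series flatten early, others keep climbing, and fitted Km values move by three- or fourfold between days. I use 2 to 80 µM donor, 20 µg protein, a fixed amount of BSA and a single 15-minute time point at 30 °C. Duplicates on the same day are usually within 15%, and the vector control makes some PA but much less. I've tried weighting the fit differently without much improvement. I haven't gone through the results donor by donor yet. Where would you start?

I'd start with a time course, because 20 µg for 15 minutes may be well past the initial rate. First, convert your existing PA counts to the percentage of each substrate consumed, donor by donor. In 100 µL, 2 µM donor is only 0.2 nmol, and anything above 10 to 15% conversion is suspect.

- Substrate depletion is likeliest, especially if the fast donors plateau at the same amount of PA, which points to LPA running out. Test 0.5, 2 and 5 µg protein for 2, 5 and 10 minutes at 2 and 80 µM, using your best and worst donors and about 50 µM LPA.

- Free donor concentration comes next. Fixed BSA binds most of the donor at the low end, so curves can keep climbing, while excess long-chain donor forms micelles and inhibits. If halving and doubling BSA shifts the curves, hold the donor-to-BSA ratio constant and treat Km as apparent.

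- Stocks or microsomes may be drifting if shifts persist. Check donor concentration and purity, use single-use aliquots and run an oleoyl-CoA reference daily.

Subtract the vector control at every concentration, and check for label in DAG, since phosphatase removes PA. If some donors still won't saturate, report initial rates at 10 and 20 µM plus a mixed-donor competition, which is more relevant to oil composition anyway.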